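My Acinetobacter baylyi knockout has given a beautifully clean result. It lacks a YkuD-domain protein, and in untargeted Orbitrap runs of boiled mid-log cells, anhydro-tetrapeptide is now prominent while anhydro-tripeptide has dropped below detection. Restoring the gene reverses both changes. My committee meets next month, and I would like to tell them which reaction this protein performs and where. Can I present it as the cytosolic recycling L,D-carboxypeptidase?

Not yet, because the vanished tripeptide should send you to the wall. Periplasmic L,D-transpeptidases make tripeptide stems that turnover later releases, so a carboxypeptidase mutant can still contain anhydro-tripeptide. A transpeptidase knockout could explain everything you see, including the rescue.

Today, extract the UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide traces from your files. Abundant tetrapeptide precursor with reduced pentapeptide means that Mpl is recycling untrimmed stems. Its absence favors a transpeptidase, provided your Mpl accepts tetrapeptides.

This week, compare muramidase digests of both strains' sacculi. Missing 3-3 links, tripeptides and glycine-exchanged stems would indicate a transpeptidase.

Before the meeting, remove ampG from both strains to stop fragment import, and sample cells and spent medium. A cytosolic enzyme should then make no difference to anhydro-tetrapeptide, whereas one acting earlier still should.

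These patterns have not been widely tested, so confirm with signal-peptide prediction, an intact, functional fluorescent fusion, and a purified-protein assay beside a known carboxypeptidase. At present, your slide can claim only an altered balance of turnover products.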